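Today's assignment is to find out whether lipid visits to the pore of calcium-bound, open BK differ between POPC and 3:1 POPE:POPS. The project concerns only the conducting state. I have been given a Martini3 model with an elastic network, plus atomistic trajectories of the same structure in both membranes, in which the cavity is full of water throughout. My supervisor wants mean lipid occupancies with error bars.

My first question is whether ordinary solvation gives me the right state. It can fail when a pore should dewet, as calcium-free BK usually does atomistically, while the coarse-grained model stays wet. Hydration can then govern both lipid entry and the apparent membrane effect, and a second condition with water excluded is needed. Here the channel is open, and its cavity stays full in the atomistic runs for both bilayers. A wet pore is what I should be simulating, so I will do the standard comparison.

First, I will embed the same protein model in each bilayer and solvate normally, keeping the network, salt, temperature and pressure settings identical. I will include pure POPE, since otherwise I would be changing the main headgroup and the charge together.

Second, I will build three replicas of each system independently, equilibrate them and run each for about 10 µs. That gives tens of microseconds per membrane.

Third, I will align the frames on the pore and define a cylinder of 1 nm radius, reaching 2 nm from the innermost filter residue toward the cytoplasm. Within it I will count water beads, headgroup beads, tail beads and distinct lipid molecules.

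Fourth, I will multiply bead counts by about four to estimate water molecules and lipid heavy atoms. Setting these beside the atomistic values is a cheap check on the model.

Fifth, I will average within each replica and take my error bars from the spread between replicas, because neighbouring frames are correlated. If only a few visits account for an average, I will extend the runs.

Finally, I will report one occupancy per membrane, with the differences and their uncertainties, as results for the open, hydrated channel. If I see only occasional headgroups, I will describe them as visits and make no claim of block.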